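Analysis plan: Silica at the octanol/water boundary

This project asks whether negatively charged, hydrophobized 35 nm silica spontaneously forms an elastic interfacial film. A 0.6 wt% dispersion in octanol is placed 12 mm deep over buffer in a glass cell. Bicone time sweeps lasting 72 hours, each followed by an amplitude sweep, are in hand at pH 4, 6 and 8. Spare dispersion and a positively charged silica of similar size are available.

The usual analysis treats a growing modulus as adsorption, but a bicone also responds to sediment. Negative particles may be repelled by the interface yet pile up on it once water enters the octanol and lets them aggregate. A Stokes estimate for single particles misses the faster aggregates. A presaturated control is also inconclusive, because it exposes the particles to water from the outset and may increase settling. We will therefore take the following steps.

1. We will first test how settling depends on water, since this determines which data are usable. Dispersions in dry, partly wet and saturated octanol, and in dry octanol over buffer, will stand for 72 hours in glass at an oil depth of 12 mm. Plastic tubes will be avoided because they may not reproduce the settling. We will record haze and supernatant concentration at intervals.

2. We will estimate the deposit as N ≈ ΔcH/(0.6ρd) monolayers, where Δc is the mass concentration lost, H is oil depth, ρ is particle density and d is diameter. At our loading, even a 1% loss corresponds to more than ten monolayers.

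3. If water promotes settling, we will use runs begun with dried oil, repeating them if necessary, and interpret only the period before appreciable deposition. Amplitude sweeps performed on a deposit will not be reported as film properties.

4. We will measure pendant drop tension against a particle-free blank at each pH, with the positive silica as a positive control. A decrease will support adsorption once impurities are excluded. Unchanged tension will not rule out sparse adsorption.

5. If the modulus lacks a plateau, haze develops and tension is unchanged, we will report probable sedimentation with no evidence of spontaneous adsorption. An early plateau with lowered tension will support a film.

Support for this mechanism is indirect and limited to one system, so our own settling tests will set all cutoffs. Our conclusions will not cover emulsification, where mixing can overcome the repulsion.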